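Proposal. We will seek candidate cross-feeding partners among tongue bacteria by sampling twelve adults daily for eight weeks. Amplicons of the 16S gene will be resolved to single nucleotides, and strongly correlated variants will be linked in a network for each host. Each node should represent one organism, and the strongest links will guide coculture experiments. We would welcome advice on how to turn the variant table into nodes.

Review. Correlation risks doing two jobs here, defining the units and measuring the relations between them. Signals can agree because they have one source or because their sources are closely coupled, and the pattern alone cannot tell you which.

Your best partners may track within counting noise, so merging by constant ratio could delete the links you want. Meanwhile, copies from one genome may drift in ratio, probably when strains carry them in different proportions, and splitting those would send you after a partnership that doesn't exist.

Use covariation only to nominate pairs, since neither a flat ratio nor an autocorrelated one settles whether they share a cell. Classify both sequences against an oral reference, then BLAST them against whole genomes of both taxa and their relatives. Make one node of tightly covarying variants that match exactly at separate loci in one genome. Keep two when each matches a different taxon closely and differs from the other's genomes by well over the roughly 1% seen among copies. For close pairs that no genome unites, draw the network both ways.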